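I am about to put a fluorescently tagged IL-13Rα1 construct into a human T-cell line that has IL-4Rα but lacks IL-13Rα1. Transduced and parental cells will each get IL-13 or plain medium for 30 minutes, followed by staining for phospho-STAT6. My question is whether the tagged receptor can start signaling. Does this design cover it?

Yes, it does. A later readout becomes necessary when early phosphorylation is used to predict what cells do afterward, as in ranking B-cell donors, because strong phospho-STAT6 does not guarantee CD23 induction the following day. You are asking whether signaling starts, and your stain measures that event directly.

Compare stimulated with unstimulated cells in each line. If IL-13 raises phospho-STAT6 in the transduced cells beyond what it does in the parental control, the receptor can signal, however large or small the eventual response. Run the experiment as designed.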